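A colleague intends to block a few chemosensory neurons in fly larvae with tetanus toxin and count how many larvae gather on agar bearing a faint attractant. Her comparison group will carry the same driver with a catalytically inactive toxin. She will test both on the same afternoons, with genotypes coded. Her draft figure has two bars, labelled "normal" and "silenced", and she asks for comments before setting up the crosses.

The first bar may not deserve its label. With one sensory-pair driver, larvae expressing inactive toxin are less attracted to dilute synthetic pheromones than non-expressing larvae, though more attracted than silenced ones. If her driver behaves similarly, two bars will understate both normal attraction and the total loss.

She needs a third genotype, carrying the active toxin transgene and the driver's empty landing site, tested alongside the others in a matched background at her working dose. Its mean is the baseline. Baseline minus active toxin gives the total deficit, while inactive minus active estimates synaptic block if backgrounds and expression levels are comparable. Each difference needs a confidence interval.

Should the inactive group fall short, she can safely write, "Attraction was also reduced in larvae expressing inactive toxin." Writing "the inactive toxin damaged the neurons" would go too far, since the driver, insertion or background could produce the same pattern. I recommend approving the plan with the third cross added and the "normal" label moved to that bar.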